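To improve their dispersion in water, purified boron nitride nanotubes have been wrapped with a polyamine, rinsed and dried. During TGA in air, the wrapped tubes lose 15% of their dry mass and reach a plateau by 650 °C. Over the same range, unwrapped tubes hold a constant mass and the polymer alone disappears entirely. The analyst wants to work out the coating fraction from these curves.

Mass loss overstates a coating when the support burns with it, as oxidized carbon nanotubes bearing polyamines appear to do. These tubes are boron nitride, which has no carbon framework to burn and resists oxidation in this range, so the usual reading applies.

A dry sample of mass m with coating fraction p contains pm of polymer and (1 − p)m of tubes. Heating removes only the polymer, leaving r = (1 − p)m. Hence p = 1 − r/m = 1 − 0.85 = 0.15. The analyst can report 15% coating from TGA.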